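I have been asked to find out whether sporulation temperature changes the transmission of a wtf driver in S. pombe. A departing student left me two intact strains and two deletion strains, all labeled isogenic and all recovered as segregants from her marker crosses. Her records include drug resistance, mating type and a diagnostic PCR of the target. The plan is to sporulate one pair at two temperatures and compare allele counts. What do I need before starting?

I need a trustworthy baseline, and "isogenic" only tells me the pedigree. Any of her crosses could have converted a wtf paralog into an antidote against this driver. If both parents inherited it, I could get even segregation at both temperatures and wrongly conclude that temperature is irrelevant. Nobody knows the frequency of such conversions, so I will look directly.

First I will list the paralogs most like the poison protein, with antidote-only genes at the top and imperfect matches included. Then I will amplify those and the target from unique flanks in the very strains I mean to mate, and Sanger-sequence every product in full. Her gel bands would not show substitutions.

I will align the alleles against each other, the reference and the driver, checking for borrowed last-exon sequence, changed C-terminal residues and repeat number. A single seven-residue repeat can matter.

If a stock looks suspicious, I will use its verified alternative and run both versions side by side to test for suppression. This screen cannot exclude unrelated suppressors, which I will note in my report.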